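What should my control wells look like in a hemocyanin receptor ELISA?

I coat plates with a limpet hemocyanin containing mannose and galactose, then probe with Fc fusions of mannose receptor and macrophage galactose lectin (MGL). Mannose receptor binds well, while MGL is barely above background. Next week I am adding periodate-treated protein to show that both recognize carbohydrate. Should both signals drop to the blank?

Best answer: Expect mannose receptor binding to fall and MGL binding to rise, perhaps substantially.

Periodate cleaves vicinal diols. It damages the exposed mannoses behind your strong signal, but spares residues such as 3-substituted galactose and GalNAc. Your protein has galactose that MGL barely sees, and damaging outer sugars may bring resistant inner ones within reach. That explanation is unproven, and the direction can vary with protein and dose, so titrate the periodate.

Coat native, mock-treated, oxidized and PNGase F-digested protein side by side. The enzyme will probably lower mannose receptor binding and leave MGL about where it was. It is also a partial treatment, since O-glycans and N-glycans with core α1-3 fucose remain.

If MGL does rise, check it before blaming stickiness. Other Fc fusions should not gain on the same preparation, and MGL should not gain on an oxidized glycoprotein that it otherwise ignores. Reduce residual aldehydes, then confirm that EDTA and free GalNAc suppress binding in the oxidized wells themselves. Don't label those wells sugar-free or read their signal as glycan-independent recognition.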